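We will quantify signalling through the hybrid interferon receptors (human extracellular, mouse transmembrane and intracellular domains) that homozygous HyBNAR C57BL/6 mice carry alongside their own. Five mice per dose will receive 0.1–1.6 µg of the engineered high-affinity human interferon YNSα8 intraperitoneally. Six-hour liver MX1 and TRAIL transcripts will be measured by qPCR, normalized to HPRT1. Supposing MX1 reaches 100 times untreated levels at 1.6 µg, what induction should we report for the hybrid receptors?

The comparison with untreated mice measures signalling through every receptor that responds, and these animals still have their own. Human interferons generally act weakly on mouse receptors, but that selectivity depends on dose, and YNSα8 was engineered for tight binding. A 1.6 µg dose is roughly 80 pmol, which could give nanomolar concentrations in a mouse, whereas a well-matched interferon acts at picomolar levels. Even a thousandfold loss of potency could therefore leave substantial native signalling. Both receptor types induce MX1 and TRAIL, so neither the second transcript nor HPRT1 normalization separates them.

We will add wild-type C57BL/6 mice at every dose, with vehicle controls for both genotypes. Doses at which HyBNAR mice respond and wild-type mice barely do will isolate hybrid signalling. Where both respond, we will compare the dose-response curves, since shared, saturable signalling makes simple subtraction unreliable.

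We should report 100-fold as the total MX1 induction in HyBNAR liver. The induction due to the hybrid receptors cannot be assigned from that figure alone.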